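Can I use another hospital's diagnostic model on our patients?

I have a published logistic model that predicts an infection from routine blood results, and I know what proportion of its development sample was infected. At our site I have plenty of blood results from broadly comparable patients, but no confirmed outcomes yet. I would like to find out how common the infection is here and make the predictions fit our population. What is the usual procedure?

Get some confirmed outcomes first. Among patients of the ages the model covers, test a random or consecutive series without looking at their scores. Allow about 100 for a prevalence good to ±10 percentage points, or four times that for ±5.

Shortcuts such as expectation-maximisation can work when prevalence is the only thing that differs, but "broadly comparable" doesn't guarantee it. If infected and uninfected people differ in mean score by 0.2, a stray shift of just 0.02 imitates ten points of prevalence. Simply averaging your predictions may do better, though it shrinks towards the original rate. Neither is dependable, and you can't count on the direction of the error.

With the measured prevalence in hand, add its log-odds to the model's intercept and subtract the log-odds of the development prevalence. See whether calibration plots and deviance improve in held-out diagnosed patients. Sometimes they won't, and you will need to refit both intercept and slope, or retrain. Finish by choosing your own decision threshold, and recheck prevalence seasonally.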